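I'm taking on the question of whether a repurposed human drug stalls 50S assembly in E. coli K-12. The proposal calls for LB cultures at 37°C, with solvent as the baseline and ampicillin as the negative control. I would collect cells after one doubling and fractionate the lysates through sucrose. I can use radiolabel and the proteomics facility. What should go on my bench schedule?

I can't assume that ampicillin will leave the profile unchanged. Vancomycin produces an unidentified particle near 40S in E. coli after about one untreated doubling in LB at 15°C, overlapping real precursors. Whether ampicillin does so at 37°C is open, so that flask will be my check.

First I'll measure doubling time and minimum inhibitory concentrations (MICs) at 37°C. I'll add an erythromycin flask, match MIC multiples, and give [14C]-uridine with each treatment. Every culture needs an early harvest as well as the planned one, with both counts and A260. If ampicillin shares my peak, position can't show specificity at that time, and I'll try the early pair.

Next come primer extension against the same solvent fractions and proteomics. I expect a precursor to carry unprocessed 23S rRNA and lack late proteins. I'll also wash out the drug and chase with a 1000-fold excess of unlabeled uridine, beside a solvent chase. Conversion to 50S and 70S supports a productive precursor, while persistence settles nothing. Neither analysis is known to rule out a particle like vancomycin's.

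I'll claim direct inhibition only if these results agree and bulk translation, cell-free translation and ribosomal protein synthesis all stay intact.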